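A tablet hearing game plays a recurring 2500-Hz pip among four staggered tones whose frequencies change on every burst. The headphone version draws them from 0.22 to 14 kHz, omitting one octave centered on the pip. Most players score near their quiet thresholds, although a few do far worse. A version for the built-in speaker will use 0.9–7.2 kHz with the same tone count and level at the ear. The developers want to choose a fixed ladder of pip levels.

**1. Is shifting the ladder by the added nearby energy enough?**

Probably not. The available width falls from five octaves to two, giving 10 log10(5/2), or 4 dB. Yet players also lose the easy separation of pip from background that widely scattered tones allow. Plan for about 20 dB, treating that as a lightly supported estimate to verify.

**2. How can the developers find the right levels?**

They should measure quiet thresholds, then thresholds with the four tones within a third of an octave of the pip, keeping level and timing unchanged. The ladder should bracket the latter value, because the restricted masker may be just as effective. Interleaving both ranges over headphones in the same players checks the shift. Adding ten tones over the broad range matches tones per octave and tests the role of density.

**3. Will one correction convert everyone's old score?**

No. Players near quiet can worsen greatly, while heavily masked players may change little. Scores will probably bunch together, so the speaker version needs its own norms, expressed relative to quiet.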